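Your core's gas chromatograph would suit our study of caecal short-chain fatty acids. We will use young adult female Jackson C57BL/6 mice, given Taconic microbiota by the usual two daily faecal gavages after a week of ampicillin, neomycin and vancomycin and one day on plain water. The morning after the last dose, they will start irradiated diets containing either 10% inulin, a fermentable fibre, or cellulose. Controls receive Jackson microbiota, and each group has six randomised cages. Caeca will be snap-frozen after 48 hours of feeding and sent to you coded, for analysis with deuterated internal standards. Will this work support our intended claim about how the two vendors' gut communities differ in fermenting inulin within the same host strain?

On the measurement side, acids could evaporate or keep forming after dissection, but snap-freezing halts fermentation, deuterated standards correct for extraction losses, and coding protects against handling bias. Caecal concentrations do reflect absorption as well as production, although a shared host strain and cellulose controls make the inulin response a reasonable comparison. Cage effects are also manageable, since you have six randomised cages per group to serve as replicates.

Forty-eight hours of feeding might seem too short to reveal a difference, but food reaches the caecum within hours, and an established community can ferment inulin well within two days. What matters more is whether yours will be established.

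You will collect caeca only about three days after the last gavage, and about five after stopping antibiotics. Oral vancomycin and neomycin are poorly absorbed, so after one day on water some may remain in the enlarged caecum and filter the incoming bacteria. Even without carryover, an emptied gut fills first with fast growers, while many strict anaerobes recover over weeks. Those include organisms that turn lactate and acetate from inulin into butyrate. Low butyrate in one group could therefore mean that its inoculum established more slowly, even if the two donor communities ferment equally well. Equally, similar early colonisers or rebounding Jackson survivors could dominate both groups and conceal a true difference. Giving controls Jackson microbiota matches the procedure, but cannot ensure that both communities recover at the same rate. Starting inulin immediately also lets the diet determine which organisms establish.

As it stands, I think the work is unlikely to support your vendor claim, because of the substantial risk that it measures recovery from antibiotics. I am fairly confident of that weakness, though not of its direction. Allow three to four weeks on a common diet after gavage, and confirm by faecal community profiling that recipients resemble their donors. Then run the same 48-hour feeding and send the caeca over.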